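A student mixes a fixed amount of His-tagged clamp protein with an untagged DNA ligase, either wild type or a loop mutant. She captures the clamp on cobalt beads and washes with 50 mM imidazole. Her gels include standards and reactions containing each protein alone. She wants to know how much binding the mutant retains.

**What should she calculate?** She should subtract each ligase's recovery without clamp from its recovery with clamp, then divide mutant by wild type at matched doses. Recovered clamp is reported separately.

**Why not divide by the clamp band?** Bound ligase may help the clamp survive the washes. If wild type retains twice as much clamp as the mutant does, division makes the mutant look twice as good.

**When is that division acceptable?** It is reasonable when replicates show that clamp recovery with either ligase matches clamp alone, apart from random scatter.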